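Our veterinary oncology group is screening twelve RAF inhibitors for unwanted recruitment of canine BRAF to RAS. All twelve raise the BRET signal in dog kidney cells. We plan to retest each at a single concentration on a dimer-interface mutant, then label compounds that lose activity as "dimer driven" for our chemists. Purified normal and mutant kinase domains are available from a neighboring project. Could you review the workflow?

Put those purified domains to work before assigning labels. An interface change can reduce affinity for some inhibitors and leave others untouched, so your screen could sort compounds by their binding to the mutant and send the chemists after the wrong property.

Establish a tracer Kd for each domain, then collect displacement curves for all twelve compounds on both. One representative will not do. Use protein dilute enough to avoid depleting ligand, and compute Ki = IC50 / (1 + [tracer]/tracer Kd).

Replace the single cellular dose with titrations of recruitment and dimerization, widened for compounds that bind the mutant poorly. Give each compound a row containing raw amplitudes and the mutant-to-normal ratios for Ki and both EC50 values.

Assign "dimer dependence supported" only where affinity is preserved and both dimers and recruitment are lost. Preserved affinity and recruitment without dimers supports independence. Mark a lost response with weaker binding, or a surviving response with surviving dimers, as unresolved. Correlated dimerization and recruitment potencies across the panel would add support, but cannot establish necessity.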